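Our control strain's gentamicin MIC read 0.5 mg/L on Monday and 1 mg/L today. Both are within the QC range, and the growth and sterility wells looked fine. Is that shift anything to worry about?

No, that is normal variation. Broth MICs are generally reproducible to within one doubling dilution either way, and 0.5 and 1 mg/L are neighbouring wells. If the strain's true endpoint lies near 0.5, a slightly heavier inoculum is enough to tip it over. With both values in range and the controls behaving, you can accept both runs.

Keep logging the QC value with the broth lot and drug stock date, and look further if:

- A result falls outside the QC range.
- Values creep in one direction over several runs.
- There is a lasting shift after a new broth lot or stock.

Should that happen with gentamicin, check the stock, the inoculum density, and the broth's pH and cation content. For now, there is nothing to repeat or change.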